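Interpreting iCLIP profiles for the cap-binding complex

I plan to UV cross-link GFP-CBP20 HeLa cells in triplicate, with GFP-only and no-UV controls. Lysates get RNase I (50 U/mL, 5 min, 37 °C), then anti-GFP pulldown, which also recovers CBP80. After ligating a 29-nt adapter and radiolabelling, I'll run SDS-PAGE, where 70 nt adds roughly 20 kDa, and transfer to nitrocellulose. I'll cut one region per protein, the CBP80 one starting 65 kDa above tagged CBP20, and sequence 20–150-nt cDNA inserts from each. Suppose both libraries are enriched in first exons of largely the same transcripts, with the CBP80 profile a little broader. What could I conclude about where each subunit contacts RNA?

iCLIP was developed for proteins bound at internal RNA sites, and it relies on gel position to identify the cross-linked protein. With two subunits recovered together, the question is whether CBP20 carrying long RNA could reach the CBP80 region. A 65 kDa shift requires roughly 230 nt, or 200 nt after subtracting the adapter. A 150-nt fragment plus adapter adds only about 51 kDa and falls short.

Insert length does not strictly limit fragment length, because reverse transcription stops at the cross-link. A 200-nt fragment could yield an acceptable insert if cross-linked at least 50 nt from its 5′ end. However, CBP20 binds the cap, so its cDNAs should span almost the whole fragment, and those long enough to migrate with CBP80 would fail size selection. Carry-over thus requires both an unusually long RNase survivor and an atypical contact. It is unlikely to rival CBP80's own signal, and a high-RNase lane can confirm that the upper smear collapses to CBP80's size.

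The standard method also assumes that RNase creates both fragment ends, leaving a 5′ hydroxyl for kinase labelling. Fragments that retain their cap lack this, so the autoradiograph may under-represent them. They still accept the 3′ adapter and migrate in the excised regions, and circularisation acts on the cDNA, so they remain recoverable. Contacts with the cap itself will simply map at or near the transcription start.

The supported conclusion is that both subunits contact the 5′ regions of largely the same transcripts, as expected for one cap-bound heterodimer, provided the controls are clean. The CBP80 library can reasonably be assigned to CBP80, and its slightly broader profile is consistent with the larger subunit touching RNA over a wider cap-proximal stretch. That breadth describes cross-linking across many molecules, so it does not establish an exact footprint or binding independent of CBP20.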